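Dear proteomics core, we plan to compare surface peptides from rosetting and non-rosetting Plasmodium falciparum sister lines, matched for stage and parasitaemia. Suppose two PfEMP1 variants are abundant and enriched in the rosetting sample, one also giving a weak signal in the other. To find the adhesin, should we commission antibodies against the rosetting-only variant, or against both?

Dear colleagues, unequal maturity would be the usual concern, but your stage matching covers that.

What concerns us is using a present-or-absent call to decide who gets tested. Any true case lacking the expected appearance then disappears unnoticed. Counting only visible mammary organoids, for instance, misses progenitors whose clones are small.

Your shared variant is the well that looks empty. Dropping it could leave you spending months on a bystander. With transcript comparisons, a rosetting-only variant can be a passenger despite staining nearly all mature infected cells, probably because they also display the adhesin. We suspect peptide comparisons could mislead likewise.

Please commission both, using each variant's NTS-DBLα domain. Measure protein binding to uninfected erythrocytes at 100 µg/ml, then rosette disruption with 0.1–100 µg/ml IgG, including an irrelevant IgG. Name the adhesin only when both assays agree with surface staining.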